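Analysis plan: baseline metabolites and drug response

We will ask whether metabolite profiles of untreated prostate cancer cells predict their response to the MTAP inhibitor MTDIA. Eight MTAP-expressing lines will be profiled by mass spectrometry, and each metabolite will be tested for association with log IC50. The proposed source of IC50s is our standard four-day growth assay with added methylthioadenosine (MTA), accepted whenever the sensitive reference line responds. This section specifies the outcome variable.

Use day 12 IC50s, measured with 20 µM MTA against MTA-only controls, as the outcome. With MTA present, prostate lines that look resistant on day 4 respond at nanomolar doses by day 12, and their IC50s fall more than a thousandfold. Early values would therefore risk linking metabolites to response speed. A responding reference line establishes only that the drug is active.

Cultures will receive fresh medium and compounds every 48 hours, with counting and replating every four days. Only lines with a completed 12-day curve will enter the association analysis.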